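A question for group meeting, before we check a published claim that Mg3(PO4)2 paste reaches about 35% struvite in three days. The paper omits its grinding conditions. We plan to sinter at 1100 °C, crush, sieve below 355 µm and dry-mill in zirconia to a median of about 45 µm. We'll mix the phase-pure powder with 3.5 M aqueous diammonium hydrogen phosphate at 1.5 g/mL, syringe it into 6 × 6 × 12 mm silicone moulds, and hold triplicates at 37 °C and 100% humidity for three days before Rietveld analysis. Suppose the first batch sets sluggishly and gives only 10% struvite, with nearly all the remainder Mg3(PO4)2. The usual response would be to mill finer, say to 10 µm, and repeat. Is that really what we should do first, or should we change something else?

The first thing I'd want to rule out is that the recipe cannot reach 35%, because grinding would not fix that. More powder per millilitre gives a denser cement but eventually starves the reaction of solution. Each millilitre here supplies 7 mmol of ammonium to about 5.7 mmol of Mg3(PO4)2. Assuming a solution density near 1.2 g/mL, it also supplies about 41 mmol of water. Forming two struvite and one newberyite takes fifteen waters, so water runs out first, at roughly 1.3 g of struvite in 2.7 g of paste. That is about half the mass, so your 10% is far below the ceiling.

Sintering hotter improves phase formation but coarsens grains and lowers reactivity. Your powder is phase-pure, and 1100 °C is an ordinary temperature for this material, so I wouldn't risk that purity first. Curing warmer speeds dissolution but eventually decomposes struvite. At 37 °C and saturated humidity, neither decomposition nor drying is a persuasive explanation, and substantial ammonia loss should favour other hydrated phosphates. You instead find almost entirely starting material, which, together with the sluggish set, points to slow dissolution.

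That leaves particle size. Coarse grains offer little surface and can become coated with product before their cores react. Very fine powder can agglomerate, demand more liquid and set before you can mix or inject it. A slow paste made from 45 µm powder sits well towards the coarse end. Going to 10 µm gives about 4.5 times the geometric surface area for similarly shaped distributions, which helps whether dissolution or coating is the limit. Grinding is also the step the paper leaves unspecified, so changing it remains a fair test of the claim.

So yes, mill to about 10 µm and repeat with everything else unchanged, trying a small mix first to confirm you have time to fill the moulds. I'm fairly confident conversion will rise substantially, though less sure that it will reach 35%.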